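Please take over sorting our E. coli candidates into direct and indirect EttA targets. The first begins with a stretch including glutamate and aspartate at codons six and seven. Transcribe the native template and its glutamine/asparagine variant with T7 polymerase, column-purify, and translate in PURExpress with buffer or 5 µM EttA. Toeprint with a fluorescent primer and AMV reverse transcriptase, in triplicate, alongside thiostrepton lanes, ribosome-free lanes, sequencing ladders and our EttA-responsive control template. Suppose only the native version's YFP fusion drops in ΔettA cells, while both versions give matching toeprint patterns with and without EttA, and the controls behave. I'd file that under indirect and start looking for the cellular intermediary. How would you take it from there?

Calling this candidate indirect assumes that the purified reaction reproduces the problem EttA solves in cells. Several simpler failures are covered. Your responsive template argues against inactive EttA or inadequate ATP, thiostrepton lanes show initiation, and ribosome-free lanes identify stops caused by RNA structure. PURExpress should also contain too little contaminating EttA to mask the addition, particularly if the control responds.

What troubles me is that the native and variant templates match even without EttA. The acidic residues matter in cells, yet leave no trace in the assay, so there is no visible defect for EttA to correct. Acidic residues early in a nascent chain can destabilise the ribosome and cause it to abandon translation. A toeprint needs a ribosome that stays bound during primer extension, so such losses could go unseen. The magnesium and polyamines in a purified system may also stabilise ribosomes enough to suppress the defect altogether. Your control shows that EttA's action is detectable on that particular template, which may form a much more stable stalled complex.

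The reporter result also gives little reason to favour an intermediary. Dependence on two early codons fits direct action during elongation at least as well, although altered RNA structure or regulator binding remains possible.

I would file it as unresolved and make one addition before searching for a cellular factor. Translate the native and variant YFP fusions in PURExpress, with and without EttA, and measure full-length product across a short magnesium series extending down towards the lowest level that supports translation. A native-specific deficit that EttA relieves would strongly support direct action. A deficit that active EttA cannot relieve would make a missing factor worth pursuing, while no deficit would mean the cellular effect still has not been reconstituted. I am fairly sure the toeprints alone risk misfiling a direct target, though less sure that this candidate is one.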